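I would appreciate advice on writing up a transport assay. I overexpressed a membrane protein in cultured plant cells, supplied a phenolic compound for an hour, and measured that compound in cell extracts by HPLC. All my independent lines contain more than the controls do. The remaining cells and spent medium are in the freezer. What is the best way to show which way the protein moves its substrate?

Calling it an importer now could get the direction backwards, however well your lines agree. Plant cells often glycosylate phenolics rapidly, and an exporter can raise the free pool while draining a much larger glycoside pool.

Extract your frozen cells, treat extracts and media with β-glucosidase, verify complete hydrolysis, and repeat the HPLC. For each incubation, divide total cellular moles by the moles in cells and medium together, checking that this sum matches what you supplied. A lower fraction than in controls, with more outside, indicates net export. The converse indicates import.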